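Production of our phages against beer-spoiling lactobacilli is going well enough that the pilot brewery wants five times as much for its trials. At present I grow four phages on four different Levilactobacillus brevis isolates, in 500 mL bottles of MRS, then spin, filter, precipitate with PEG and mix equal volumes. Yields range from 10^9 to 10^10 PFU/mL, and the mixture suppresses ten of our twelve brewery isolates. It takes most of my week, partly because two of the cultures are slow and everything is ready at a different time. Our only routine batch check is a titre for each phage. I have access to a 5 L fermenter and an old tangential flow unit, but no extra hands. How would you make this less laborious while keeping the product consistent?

I'd keep each phage on its current host, but make one large batch at a time and blend from refrigerated stocks, so nothing has to finish together. One 4 L run gives eight times your present volume. Titre stocks monthly to establish shelf life.

Start with your bottle conditions, typically 30°C and infection at an OD600 of 0.2 to 0.3 with an MOI of 0.01 to 0.1. Stir gently without air, hold the pH near 6 and include 5 to 10 mM calcium. Give the slow hosts a larger, actively growing inoculum, and always start from frozen host and phage seed stocks.

Replace PEG with tangential flow after spinning down debris. Use a 100 kDa membrane, concentrate tenfold, wash with about five volumes of buffer and filter sterilise. Check recovery with one bottle first, and clean with caustic between phages. If the brewery can tolerate the MRS carryover, filtered lysate may do.

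Blend by PFU, since equal volumes currently allow tenfold differences. Check each blend for sterility and suppression of all twelve isolates against a retained reference, ideally also in beer.

Moving the slow pair onto a faster host could save more time, but it can change their DNA methylation, and hence host range, despite a good titre. Only switch after comparing each phage's efficiency of plating across all twelve.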